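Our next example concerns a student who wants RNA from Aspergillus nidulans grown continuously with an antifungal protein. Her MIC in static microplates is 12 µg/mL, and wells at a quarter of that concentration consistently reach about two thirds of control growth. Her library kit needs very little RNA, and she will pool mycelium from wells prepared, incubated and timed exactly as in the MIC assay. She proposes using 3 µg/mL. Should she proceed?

Think about when a plate MIC becomes a poor guide. The danger comes when you carry it into strongly shaken flasks and add the protein with the spores. There, something like a sixtieth of the MIC can abolish growth, and about half as much can still remove some 95% of the biomass, despite richer medium and a bigger inoculum. That warning has a narrow evidence base, but it justifies titrating in the flasks to well below a hundredth of the MIC, or briefly treating grown mycelium when the acute response is the question.

Now look at where this student's RNA comes from. She harvests the same kind of wells in which she measured inhibition, with the same medium, inoculum and timing. Her dose response already describes her final cultures, and it shows that 3 µg/mL allows substantial growth.

So yes, she should proceed. She doses at inoculation, grows untreated wells alongside, and pools enough wells for each independent replicate. She records growth at harvest as she normally would, and then extracts her RNA.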